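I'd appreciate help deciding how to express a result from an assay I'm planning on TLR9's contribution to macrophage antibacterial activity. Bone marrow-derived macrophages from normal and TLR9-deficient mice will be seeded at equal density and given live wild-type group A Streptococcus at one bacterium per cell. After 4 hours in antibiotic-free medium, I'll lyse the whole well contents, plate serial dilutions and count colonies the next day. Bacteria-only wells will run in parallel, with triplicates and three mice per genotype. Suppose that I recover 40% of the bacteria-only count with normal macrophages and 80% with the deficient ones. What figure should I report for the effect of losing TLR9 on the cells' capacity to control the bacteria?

Report that losing TLR9 doubled the number of viable bacteria recovered at 4 hours, from 40% to 80% of the bacteria-only control. That is a twofold difference, or about 0.3 log10.

You can also say that normal macrophages reduced the count by 60% and deficient ones by 20%, a loss of 40 percentage points or two-thirds of the normal reduction. The twofold ratio is the better headline because the bacteria-only count cancels out of it. Describe the outcome as bacterial control, since streptococci multiply during the assay and the counts combine killing with growth restriction. Lysing the whole well captures both intracellular and extracellular survivors.

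Streptococci can kill macrophages, so you might wonder whether the deficient wells simply end up with fewer working cells. However, both genotypes start at the same density and receive the same strain at a low dose for a short time. If the deficient cells did suffer more damage as the bacteria outgrew them, that would itself be a consequence of losing TLR9, and part of the failure of control that you are measuring. It would bear on the mechanism without changing your figure.

Average the triplicates for each mouse, then compare log-transformed values with three mice per genotype as your sample size. Give the twofold ratio with its 95% confidence interval, and show the individual mice alongside the 40% and 80% means.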